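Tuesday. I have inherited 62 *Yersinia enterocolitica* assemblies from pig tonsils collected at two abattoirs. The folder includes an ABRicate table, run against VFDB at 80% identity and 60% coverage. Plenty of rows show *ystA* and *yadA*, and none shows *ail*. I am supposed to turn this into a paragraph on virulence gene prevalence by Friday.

I can't write zero yet, since *ystA* and *yadA* usually accompany *ail*. These settings can overlook every carrier in this species, probably because the reference is too divergent. Other genes still turn up, as does *Y. pseudotuberculosis ail*, so neither would reassure me.

First I'll put a known *ail*-positive *Y. enterocolitica* genome through the identical command. If it comes back blank, my negatives mean nothing. Then I'll annotate all 62 with Bakta and align the candidates to *Y. enterocolitica* Ail to exclude OmpX. Until then, my paragraph says "carriage undetermined".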